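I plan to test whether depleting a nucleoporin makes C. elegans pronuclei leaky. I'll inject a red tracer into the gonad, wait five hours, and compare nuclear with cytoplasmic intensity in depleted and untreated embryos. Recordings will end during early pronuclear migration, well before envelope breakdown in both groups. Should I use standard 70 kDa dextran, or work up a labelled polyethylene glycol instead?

Best answer: You are relying on a probe to be a bystander, and probes with activity of their own can distort a comparison. A nature video used as a psychology control, for example, can itself leave solitary viewers feeling detached, masking the effect of a procedure meant to cause that feeling.

Dextran has a comparable fault in these embryos. It becomes concentrated in the spindle region, so proteins measured against it seem less enriched than they are. But that happens after the envelope breaks down, and your recordings stop well beforehand. You are asking whether a barrier keeps a large molecule out, which is an established use for dextran.

Go with the 70 kDa dextran. Untreated pronuclei should stay dark, and entry into depleted ones would indicate a leak.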